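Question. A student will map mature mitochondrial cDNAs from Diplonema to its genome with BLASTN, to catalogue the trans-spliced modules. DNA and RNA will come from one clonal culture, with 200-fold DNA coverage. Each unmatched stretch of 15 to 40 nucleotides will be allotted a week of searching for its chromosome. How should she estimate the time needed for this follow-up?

Model answer. Strain differences are the obvious worry, but both nucleic acids come from one clone.

The weakness is that her schedule relies on one test recognising its target both before and after processing. Such tests score altered material as missing. A microscopist taught to recognise whole scabies mites may likewise pass over pieces cut by the scraping blade, and call the slide negative.

BLASTN looks for nearly identical sequence, so it can pass over a module's altered end. Counting gaps would then overestimate the modules left to find, and commit weeks to chromosomes that do not exist.

Diplonemid module ends often carry dense A-to-I and C-to-U editing, which cuts alignments short. She should therefore schedule a flank check first. At each gap, she should continue both neighbouring alignments into the adjacent DNA, allowing A to read as G and C as T in the cDNA. Convincing fits enlarge existing modules, and leftover junctional T runs may be appended uridines. Only stretches still unexplained should be allotted search time.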